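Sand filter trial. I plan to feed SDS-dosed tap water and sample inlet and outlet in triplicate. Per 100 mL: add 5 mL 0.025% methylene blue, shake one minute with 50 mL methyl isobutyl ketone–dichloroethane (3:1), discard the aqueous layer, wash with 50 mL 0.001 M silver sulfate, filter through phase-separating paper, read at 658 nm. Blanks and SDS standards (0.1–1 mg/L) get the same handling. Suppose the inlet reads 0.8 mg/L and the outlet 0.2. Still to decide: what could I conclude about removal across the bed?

Methylene blue carries dodecyl sulfate into the solvent as an ion pair, so the absorbance tracks intact anionic surfactant. Each extraction contains roughly 3–4 µmol of dye against 0.35 µmol of SDS in the top standard, an ample excess, and both readings lie within the calibration range.

One question is whether the silver sulfate wash strips real signal. Dodecyl sulfate and methylene blue form a hydrophobic pair that strongly favours the solvent, and dilute silver has little affinity for the sulfate head group. The wash mainly removes dye carried over by small inorganic anions such as chloride. Any proportional loss of the SDS pair also occurs in the standards and is calibrated out. To create a fourfold difference, the wash would have to strip three quarters of the signal selectively from the outlet extracts, which is implausible in essentially the same water.

Residual background from tap water or material leached from the bed could also contribute colour. After washing, this should be small relative to the 0.6 mg/L difference. For illustration, a shared background of 0.05 mg/L would move the calculated removal only from 75% to 80%. Undosed inlet and outlet water would supply that correction.

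The readings would therefore support about 75% removal of SDS across the bed, a fall of 0.6 mg/L measured as methylene blue active substances, under the conditions tested and with a steady feed. The procedure can stand as planned. The result does not distinguish adsorption from biodegradation or demonstrate mineralisation, since cleavage of the sulfate group alone abolishes the response.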